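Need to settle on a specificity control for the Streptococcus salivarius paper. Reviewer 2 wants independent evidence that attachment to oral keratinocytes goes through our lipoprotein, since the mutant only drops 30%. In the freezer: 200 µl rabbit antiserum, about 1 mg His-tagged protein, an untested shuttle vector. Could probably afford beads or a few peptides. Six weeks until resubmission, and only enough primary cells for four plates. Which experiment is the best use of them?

Use the plates for antibody blocking of wild type and mutant side by side. If the antibody brings wild type down towards the mutant but leaves the mutant unchanged, you have independent evidence with its own specificity control.

- Spend the first two weeks without primary cells. Confirm that the serum stains intact wild type but not mutant, and purify IgG from half of it on protein A, expecting roughly 0.5 to 1 mg. Check for agglutination, which distorts counts, and make Fab if needed.
- Use one plate to titrate 10, 30 and 100 µg/ml, preincubating bacteria for 30 minutes in small volumes.
- Use the other three for independent repeats, testing both strains with buffer, immune IgG and pre-immune or normal rabbit IgG. Aim for four to six wells per condition, because a 30% effect is easily lost in noise.

If the serum fails the staining check, compare protein-coated fluorescent beads with beads carrying an unrelated His-tagged protein. Skip peptides, since you would be guessing the binding site.

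Try the shuttle vector in parallel, because complementation best excludes polar effects, and add that strain and an empty-vector control if they are ready by week four. In the rebuttal, say the lipoprotein "contributes to" attachment, which is what a 30% drop supports.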